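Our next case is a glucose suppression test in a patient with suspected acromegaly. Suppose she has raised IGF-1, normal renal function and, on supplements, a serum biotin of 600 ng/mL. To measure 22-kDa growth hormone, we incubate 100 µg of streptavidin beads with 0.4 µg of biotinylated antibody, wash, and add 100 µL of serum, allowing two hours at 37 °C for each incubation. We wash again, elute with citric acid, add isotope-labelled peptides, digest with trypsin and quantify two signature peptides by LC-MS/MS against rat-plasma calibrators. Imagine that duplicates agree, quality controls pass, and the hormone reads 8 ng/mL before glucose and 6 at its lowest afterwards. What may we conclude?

We may conclude that growth hormone fails to suppress, which, with her raised IGF-1, supports a diagnosis of acromegaly. Her nadir of 6 ng/mL is far above the usual cutoff of 1 ng/mL, or 0.4 with sensitive assays.

We might hesitate over the biotin, since 100 µL of her serum contains 60 ng, roughly 250 pmol, against about 3 pmol of antibody. However, we bind the antibody to the beads and wash before adding serum. Free biotin can fill vacant streptavidin sites, but it can replace antibody only as existing bonds dissociate, which is slow enough that most antibody stays attached over two hours at 37 °C. Any loss would also lower the reading, because we add the labelled standards after capture. Biotin cannot generate growth hormone peptides, so it cannot turn a suppressed value into 6 ng/mL.

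We can therefore report the result as a failure of suppression, without repeating the test off supplements, and proceed to pituitary MRI.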